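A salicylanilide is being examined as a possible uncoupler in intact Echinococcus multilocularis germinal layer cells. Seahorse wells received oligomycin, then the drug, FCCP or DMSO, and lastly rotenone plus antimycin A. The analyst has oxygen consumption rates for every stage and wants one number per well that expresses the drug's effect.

Conventionally, the final rate is subtracted as non-mitochondrial, but these cells reportedly can ignore the inhibitors. Write the pre-drug rate as B = M + N, its mitochondrial and non-mitochondrial parts. Inhibiting a fraction f leaves R = (1 − f)M + N in DMSO wells. Thus B − R = fM, which vanishes as f approaches zero, however active the mitochondria are.

If verified inhibitor stocks leave your traces flat, skip subtraction. Calculate **(A − B) / B**, where A is the post-drug rate, compare with both controls, and confirm depolarization with TMRE.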